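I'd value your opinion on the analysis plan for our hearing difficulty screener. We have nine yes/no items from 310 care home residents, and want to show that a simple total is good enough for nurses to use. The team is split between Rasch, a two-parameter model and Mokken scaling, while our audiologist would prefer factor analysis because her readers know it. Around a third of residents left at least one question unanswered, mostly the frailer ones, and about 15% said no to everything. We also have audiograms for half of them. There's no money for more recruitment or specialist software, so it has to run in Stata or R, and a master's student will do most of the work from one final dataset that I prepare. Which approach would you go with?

I'd go with Rasch, because it directly tests whether an unweighted total is adequate, and 310 residents is enough.

1. Prepare the dataset with items coded 0/1 and blanks as missing. Keep incomplete responders, since dropping them loses the frailest. Don't fill blanks with the likeliest answer, which makes responses too predictable and can make a sound scale fail a fit test. If a routine needs complete data, draw the missing answers at random from the fitted Rasch probabilities for that check only.
2. Fit the model in R's mirt, whose marginal likelihood handles blanks and all-no responses. Report that 15% as a floor.
3. Look for infit and outfit of roughly 0.7 to 1.3, and flag residual correlations more than 0.2 above average. Check reliability and differential item functioning by frailty.
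4. Fit a two-parameter model as a sensitivity check. It is essentially a one-factor analysis for binary items, so its loadings should satisfy your audiologist.
5. Compare the total with the audiograms using a prespecified definition, such as a better-ear average of at least 35 dB HL. Report the ROC area, sensitivity and specificity with confidence intervals. This matters most for nurses, though a cutoff chosen here will look optimistic unless bootstrapped.

If discriminations differ markedly, keep the total provided it screens about as well as the two-parameter score. Mokken suits simply ordering residents, but handles blanks awkwardly.

Give nurses a rule for incomplete forms too, such as referring whenever the unanswered items could take someone to the cutoff.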